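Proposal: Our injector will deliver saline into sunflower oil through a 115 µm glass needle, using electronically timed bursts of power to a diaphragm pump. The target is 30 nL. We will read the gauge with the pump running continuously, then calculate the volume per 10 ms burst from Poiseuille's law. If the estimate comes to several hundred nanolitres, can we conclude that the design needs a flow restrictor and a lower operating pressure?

Review: The calculation applies a steady-state measurement to an event that may end before steady state arrives. A system starting from rest takes time to build its driving force, and if output also requires a minimum force, only the tail of a short pulse may contribute.

Here the motor must accelerate and compress the air in the tubing before the meniscus yields. The needle probably never experiences your gauge reading, so the estimate could be far too high and would not justify either change. Reducing the pressure would actually work against you. Ejection then needs longer pulses to be stable, and the minimum volume roughly doubles, putting 30 nL out of reach.

Please replace the calculation with a test of the bare needle. Maximum pressure and pulses of 10 ms or less can give repeatable drops of about 25 nL with no restrictor, although the evidence covers only one device. Start at 10 ms and work down in 1–2 ms steps until delivery becomes erratic. Photograph replicates beside a scale, calculate V = πd³/6, and choose your operating point from the stable settings.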